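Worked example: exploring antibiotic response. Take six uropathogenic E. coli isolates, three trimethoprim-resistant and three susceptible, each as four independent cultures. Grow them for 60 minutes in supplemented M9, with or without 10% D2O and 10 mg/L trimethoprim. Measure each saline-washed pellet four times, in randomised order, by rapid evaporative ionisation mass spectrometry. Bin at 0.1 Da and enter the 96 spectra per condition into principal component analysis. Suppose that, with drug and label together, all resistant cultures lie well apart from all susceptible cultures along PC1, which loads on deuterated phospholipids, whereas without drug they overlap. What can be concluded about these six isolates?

I start with what the label reports. Deuterium that survives saline washing in phospholipids marks new synthesis. Trimethoprim should slow biosynthesis in susceptible cells while resistant cells carry on, so separation that appears with the drug and loads on labelled lipids makes biological sense.

If that reading proved wrong despite good controls, where would I look? Randomisation deals with instrument drift, but it cannot equalise the pellets. Inhibited cultures may yield less material, burn differently and give noisier spectra. Yet over one hour in M9, I would expect roughly a twofold biomass difference at most, and that should mainly alter whole lipid envelopes and background. To explain this result, it would have to favour deuterated peaks over their unlabelled neighbours. That seems unlikely, and the drug-treated cultures without D2O already let me check it.

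I also wonder whether 96 spectra make the evidence look larger than it is. They represent 24 cultures and only six isolates, so I cannot treat them as 96 independent tests of resistance. However, repeated measurements do not manufacture a gap between every resistant and every susceptible culture, and principal component analysis does not use the resistance labels. Averaging each pellet's four spectra should leave twelve cultures clearly separated from the other twelve. The small number of isolates limits generalisation, but the question concerns only these six.

I would conclude that, under these conditions, the assay reproducibly distinguishes these three resistant isolates from these three susceptible ones after 60 minutes, through a drug-dependent difference in phospholipid labelling. The likeliest explanation is that the resistant isolates sustain lipid synthesis at 10 mg/L trimethoprim while the susceptible ones reduce it, a direction I can read directly from the envelopes. The result does not establish their MICs, their resistance mechanisms or the accuracy for new isolates.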